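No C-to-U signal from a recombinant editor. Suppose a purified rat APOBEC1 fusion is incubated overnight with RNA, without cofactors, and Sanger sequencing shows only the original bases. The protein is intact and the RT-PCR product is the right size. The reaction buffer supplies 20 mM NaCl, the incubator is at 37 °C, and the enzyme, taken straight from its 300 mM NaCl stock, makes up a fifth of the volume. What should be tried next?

The enzyme stock brings in another 60 mM NaCl, raising the total to 80 mM. Fusions of this kind can lose all Sanger-detectable editing at 75 mM, as they can at 25 °C. Salt might loosen RNA binding, or simply slow an already weak enzyme. Adding more stock would raise the salt further.

1. Calculate total NaCl by multiplying each component's concentration by its fraction of the final volume and adding the results.
2. Bring that total to about 20 mM, using NaCl-free reaction buffer and a concentrated or freshly desalted stock. Keep the stored protein in high salt.
3. Incubate 1.2 µM enzyme and 0.1 µM RNA overnight at 37 °C, with 20 mM Tris pH 7.5, 5 mM DTT and 2 U/µL RNase inhibitor.
4. Because the limits differ between labs, run this in duplicate beside 75 mM, 150 mM, a low-salt reaction at 25 °C and a no-enzyme control.

A blank trace does not show that salt or cooling fully stops the enzyme. If editing appears, adopt a condition that supports it. If it remains absent, investigate the protein, RNA and primers.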